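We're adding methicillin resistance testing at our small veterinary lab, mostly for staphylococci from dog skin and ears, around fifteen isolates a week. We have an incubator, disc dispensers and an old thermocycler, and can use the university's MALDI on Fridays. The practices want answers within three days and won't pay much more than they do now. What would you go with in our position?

I'd use oxacillin and cefoxitin discs together, which adds little cost and gives results in two to three days. Most of your isolates will be S. pseudintermedius, in which cefoxitin misses resistance.

1. Culture overnight on blood agar, then check Gram stain, catalase and tube coagulase.
2. Swab a 0.5 McFarland suspension onto Mueller-Hinton agar, add oxacillin 1 µg and cefoxitin 30 µg alongside your usual panel, and incubate at 35°C for 16 to 18 hours (24 for cefoxitin with coagulase-negative species).
3. Under CLSI, oxacillin zones of 17 mm or less mean resistance in S. pseudintermedius and S. schleiferi (including S. coagulans). For S. aureus, use cefoxitin, resistant at 21 mm or less. Other species have separate criteria.
4. Report resistant isolates as resistant to all routine veterinary beta-lactams, including cefalexin and amoxicillin-clavulanate.
5. Run S. aureus ATCC 25923 and a known resistant strain daily during validation, then weekly.

Don't hold reports for Friday. Identify presumptively with biochemical tests (S. pseudintermedius is typically PYR positive and S. aureus negative), then confirm by MALDI, marking reports provisional where species would change the call.

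Freeze borderline isolates and keep the thermocycler for batched mecA PCR, or refer them if you lack gel equipment. For urgent cases, a PBP2a test validated for your species saves a day at extra cost.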